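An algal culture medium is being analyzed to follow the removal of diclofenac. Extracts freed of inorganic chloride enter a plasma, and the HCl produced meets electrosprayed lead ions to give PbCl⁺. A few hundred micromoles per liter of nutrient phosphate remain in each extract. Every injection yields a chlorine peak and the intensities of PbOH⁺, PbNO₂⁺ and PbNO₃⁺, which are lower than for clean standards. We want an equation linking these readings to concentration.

At a fixed HCl level, each reacting ion contributes signal in proportion to its abundance times its reactivity. Set both to one for the original reagent pool.

Phosphoric acid leaves a fraction f of that pool intact and converts the remainder to PbH₂PO₄⁺. If the product has relative reactivity α, the relative chlorine response is

S ≈ f + α(1 − f).

Rearranging gives

1 − S ≈ (1 − α)(1 − f).

Simple normalization assumes S = f, which requires an inert product. Lead, however, favors chloride, a gas-phase preference that aqueous formation constants help predict, and PbH₂PO₄⁺ probably still exchanges with HCl. With α near 0.7, chlorine signal falls only about a third as far as the reagent ions.

To find your own α, add increasing phosphate to a fixed diclofenac standard. Plot 1 − S against 1 − f through the origin, and subtract the slope from one. Then calculate each extract's S and divide its apparent concentration by it.

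This model is unvalidated, the exchange is inferred, and phosphorus above about 500 µmol/L is untested. Check it with spiked extracts.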